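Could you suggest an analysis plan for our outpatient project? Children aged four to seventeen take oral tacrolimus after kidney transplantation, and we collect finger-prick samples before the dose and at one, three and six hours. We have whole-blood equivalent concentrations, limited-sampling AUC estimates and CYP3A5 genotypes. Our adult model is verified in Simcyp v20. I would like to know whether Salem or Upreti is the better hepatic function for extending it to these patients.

Set intestinal CYP3A4 ontogeny by hand, and test it as a factor separate from the liver. Version 20 pairs Salem (profile 1) with a gut curve that starts below adult levels, and Upreti (profile 2) with no gut ontogeny. Comparing the defaults therefore confounds two organs. Only about a fifth of absorbed tacrolimus escapes the gut wall, so too little activity there can inflate AUC around twofold and discredit a reasonable liver function.

1. Select each hepatic profile and write down the intestinal settings that appear. Do this again if you change versions.
2. Run both liver functions with the same explicitly entered maturing gut curve.
3. Repeat the pair with a flat curve, and then with the Upreti hepatic parameters copied into the intestine. Hold CYP3A5 ontogeny fixed across all six runs.
4. Export enzyme abundance in both organs, the fraction escaping gut metabolism (Fg) and clearance by age. Confirm that extra enzyme in either organ lowers AUC.
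5. Calculate FE = predicted/observed for AUC, Cmax and trough. Because your sampling is sparse, read predicted Cmax at each child's observed peak time.
6. Compute bias as 10^mean(log10 FE) and absolute average fold error as 10^mean(|log10 FE|). For the latter, up to 2 is acceptable and up to 1.25 is good.
7. Regress FE on age, and favour low error with a slope near zero. If the better liver function changes with the gut curve, report that your oral data cannot identify hepatic maturation.

Upreti in both organs may bring AUC close to your observations. Its support is narrow, however, and findings elsewhere are mixed, so verify it in your children, especially any CYP3A5 expressers. Watch for troughs predicted about a fifth too low, since that affects dosing. Even a good fit will not prove the biology, because intestinal mRNA and protein evidence conflict.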